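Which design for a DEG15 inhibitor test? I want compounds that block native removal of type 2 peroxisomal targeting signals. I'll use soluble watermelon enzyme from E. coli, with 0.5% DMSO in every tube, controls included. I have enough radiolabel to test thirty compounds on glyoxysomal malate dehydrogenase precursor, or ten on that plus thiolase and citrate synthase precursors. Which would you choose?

Best answer: People will warn you about solvent effects, but your matched DMSO covers those.

Look instead at letting one reaction report on an enzyme with two activities. If either activity can produce the signal, a screen finds blockers of whichever happens to be present.

DEG15 can be a specific processing enzyme or a general protease, and the fragile malate dehydrogenase junction gives the mature product with either, or even with an unrelated protease. You could rank thirty compounds against the wrong activity.

Take the second design, because cutting malate dehydrogenase in vitro doesn't establish native processing. Before adding compounds, require fresh enzyme to produce mature thiolase and citrate synthase, with neither appearing in buffer or inactive-enzyme lanes. Try 30°C for three hours and overnight with 2 mM calcium plus calmodulin. Bacterial enzyme may well fail even then, in which case save your compounds and put plant-derived dimer through the same test.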